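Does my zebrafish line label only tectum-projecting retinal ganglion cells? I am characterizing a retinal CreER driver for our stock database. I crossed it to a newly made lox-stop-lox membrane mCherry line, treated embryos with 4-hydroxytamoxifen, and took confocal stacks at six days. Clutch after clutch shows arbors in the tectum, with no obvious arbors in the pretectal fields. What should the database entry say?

An entry saying "tectum-specific" could mislead everyone who orders the fish. Seeing an arbor requires both recombination and adequate reporter expression in that cell type. Your mCherry insertion might be weak in ganglion cells that innervate the pretectum, and every clutch would inherit that weakness.

Start by crossing the reporter to a driver known to recombine throughout the ganglion cell population. Image at six days with your usual settings. Pretectal arbors should be plentiful, so failure to see them means this reporter cannot exclude them in your line.

Then cross your CreER fish to an established reporter inserted elsewhere, keeping drug concentration and treatment window unchanged. A broadly expressed, directly Cre-dependent nuclear reporter will also help identify the recombined retinal cells.

If pretectal arbors appear, follow them back through the optic tract to rule out labeled brain neurons. Confirmed retinal arbors make the mCherry result a likely detection failure. If both reporters can display those arbors but neither does with your driver, the restriction is credible. Until then, enter "Tectal arbors were detected with this mCherry reporter; other ganglion cell types may also recombine."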